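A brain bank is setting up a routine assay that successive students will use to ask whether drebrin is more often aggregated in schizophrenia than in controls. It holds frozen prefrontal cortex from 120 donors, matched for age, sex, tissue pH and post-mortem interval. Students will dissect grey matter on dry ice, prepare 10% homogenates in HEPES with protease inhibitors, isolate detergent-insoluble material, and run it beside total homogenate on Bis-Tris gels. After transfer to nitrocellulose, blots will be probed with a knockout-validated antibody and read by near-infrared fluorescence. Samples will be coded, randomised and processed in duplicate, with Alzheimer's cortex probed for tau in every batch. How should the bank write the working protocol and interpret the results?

Drebrin starts out largely bound to filamentous actin in dendritic spines, so we need to ask how it would reach the pellet. Actin networks and postsynaptic densities survive mild detergents such as Triton, and can carry perfectly normal drebrin down with them. A difference in spine number or actin binding could then look like a difference in aggregation. Dividing by total drebrin corrects for abundance, but leaves that ambiguity.

Real aggregates could also go missing. A clearing spin may discard them with debris, a student may aspirate a nearly invisible pellet, and material that fails to dissolve may stay in the tube or gel well. Alzheimer's tau would reveal a grossly failed batch, but its abundant, sturdy fibrils say little about drebrin recovery or the removal of normal cytoskeleton.

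Degradation worries me less. Drebrin is protease-sensitive, but matched post-mortem interval and pH, cold handling and inhibitors limit group bias, and the total lanes should reveal major breakdown. Knockout validation addresses band identity, while coding and randomisation spread student differences across diagnoses. None of these establishes what the pellet contains.

I would therefore build two precautions into the protocol. First, pilot and then fix a stringent extraction, such as high-salt sarkosyl with a repeat wash, specifying detergent-to-protein ratio, temperature, time and spin, with limits for residual actin and PSD-95 in every batch. Second, have each student demonstrate recovery on a shared reference homogenate, dissolving pellets in strong denaturant and checking that drebrin across all fractions, including usual discards, roughly adds up to the input. We can then compare how often the insoluble-to-total ratio exceeds a preset threshold. I'm fairly confident that normal cytoskeletal carryover is the main interpretive risk, so an excess should be reported as increased detergent-insoluble drebrin, which is consistent with aggregation but does not prove it.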